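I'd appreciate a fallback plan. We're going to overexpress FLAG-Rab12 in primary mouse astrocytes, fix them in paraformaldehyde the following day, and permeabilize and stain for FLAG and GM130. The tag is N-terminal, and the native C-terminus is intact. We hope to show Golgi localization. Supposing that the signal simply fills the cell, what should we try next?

The standard suspect would be a tag blocking prenylation, but yours leaves the C-terminal site free.

I'd think instead about preserving a protein that divides its time between membranes and solution. When there's a lot of it, the dissolved portion can outshine the anchored portion, and once aldehyde has tied it down, no amount of washing helps. Your astrocytes could have Rab12 on the Golgi, buried in cytosolic signal, and you might discard a perfectly useful construct.

Overexpressed Rab12 can look just like that in directly fixed HeLa cells with the tag on either end, so recloning is a poor bet. Try draining the cytosol before fixation. Experience elsewhere is uneven, and these are HeLa conditions, so treat them as something to test.

Chill a buffer of 110 mM potassium acetate, 20 mM HEPES at pH 7.2 and 2 mM magnesium acetate. Rinse the living cells twice, and give them 5 minutes on ice in buffer containing 40 µg/mL digitonin. Rinse, leave them for 5 minutes in five-times-strength buffer, rinse in ordinary buffer, and fix.

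Process unextracted and untransfected coverslips beside them. If masking is the explanation, FLAG should emerge around GM130 in transfected cells only. Use less digitonin if the cells detach or the Golgi distorts. If FLAG vanishes altogether, repeat with ordinary buffer in place of the concentrated one, since salt can dislodge weakly attached protein.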